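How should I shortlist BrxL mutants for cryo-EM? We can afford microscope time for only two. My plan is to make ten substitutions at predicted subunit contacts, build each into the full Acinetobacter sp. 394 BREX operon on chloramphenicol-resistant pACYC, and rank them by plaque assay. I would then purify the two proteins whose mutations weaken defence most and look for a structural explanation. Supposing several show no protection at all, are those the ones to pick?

They are candidates only once you know that the rest of each plasmid is correct. Assemblies of this operon recovered in DH10B can be inactivated in practically all colonies. Your ranking would favour those accidents, and you could spend your microscope time on a perfectly functional BrxL whose operon was broken elsewhere.

Your best bet is to send every assembly straight into ER2683, which maintains the working system and yields intact clones. That advice comes from bench experience, so differences in PCR or assembly quality remain a possible cause too.

Start by creating and verifying each substitution on a plasmid containing just brxL. Amplify that gene, and copy the rest of the operon plasmid in two overlapping pieces. Gel-purify the three pieces, combine them by Gibson assembly, and transform ER2683 with the reaction itself. Plate on 25 µg/mL chloramphenicol.

Next, get complete plasmid sequences for several colonies of each variant, because stray changes need not be near the edit or the joins. Reject clones with extra changes and bank the good ones in ER2683.

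For a variant that repeatedly fails, divide a single assembly between DH10B and ER2683, with verified wild-type plasmid divided the same way, and fully sequence several clones from each. Faults peculiar to one strain suggest the host. Faults in both strains, but only from the assembly, suggest the fragments or the substitution.

Then run plaque assays in at least three biological replicates, including the wild-type operon, empty vector and a brxL deletion. Divide the empty-vector titre by each test titre to get fold protection. Expect around a hundredfold for the wild type, and use the deletion to see what losing BrxL does.

Rank only the fully verified variants, and take the two with the strongest reproducible defects forward to purification.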